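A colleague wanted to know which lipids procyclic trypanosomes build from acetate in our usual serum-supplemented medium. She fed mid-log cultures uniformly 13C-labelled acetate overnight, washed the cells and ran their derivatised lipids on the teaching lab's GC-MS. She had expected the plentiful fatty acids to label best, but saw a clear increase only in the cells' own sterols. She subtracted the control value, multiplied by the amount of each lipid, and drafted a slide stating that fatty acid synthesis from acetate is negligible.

The slide claims more than the measurement allows. Enrichment is new label relative to all the carbon in a pool. These cells hold about five to ten times more fatty acid than sterol, and scavenging can supply that bulk without any extra acetate. Equal incorporation could therefore leave fatty acids within the noise of natural 13C. Multiplying that noise by pool size does not recover a rate.

I recommend the following work.

1. Predict the excess in each pool by dividing incorporated tracer carbon by pool carbon. Take incorporation from an independent estimate, never from the flat signal. If the prediction is close to the variation among controls, switch to 14C, which has practically no background.
2. Keep about 10^8 cells for 16 hours in 5 ml of medium with 4 mM acetate and 10 µCi of [1-14C]acetate. Match glucose, threonine and leucine across flasks, since other carbon sources can shift the split.
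3. Extract the lipids and heat them at 80°C for one hour in methanol and sulfuric acid (40:1). Resolve fatty acid methyl esters and sterols by thin-layer chromatography, and count the bands.
4. Divide band dpm by the medium's dpm per nmol of total acetate, nominally 1,110 here, and then by hours and cell number. This is retained acetate, which excludes other precursors and carbon lost on the way.
5. Plot each sterol separately from parallel 13C cultures. Imported cholesterol should remain at background, while labelled endogenous sterols confirm uptake.
6. Relabel the 13C fatty acid result as below detection. Convert the smallest detectable excess into an upper bound on incorporation and compare it with the counts.

She should be prepared for similar incorporation into both classes. Dilution is the likely explanation, but it has not been tested directly. Delipidated serum or longer labelling might bring out the missing enrichment.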